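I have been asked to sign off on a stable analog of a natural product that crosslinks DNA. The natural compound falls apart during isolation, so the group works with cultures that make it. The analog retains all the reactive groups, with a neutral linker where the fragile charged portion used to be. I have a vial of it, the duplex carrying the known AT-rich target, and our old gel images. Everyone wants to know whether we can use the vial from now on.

My first thought is to try the known target and expect a somewhat weaker band. But what was the charged portion doing at each kind of site? If it donates hydrogen bonds in the minor groove, it probably helps at electronegative AT-rich sites and collides with guanine amino groups elsewhere. Without it, the target gets worse while GC sites get better, and nothing makes those changes stop at a tie. A fully reactive analog could barely touch my only positive control. So I need a broader test.

First, I will design matched duplexes with just one candidate site, since overlapping sites inflate yield. I will put GC pairs into the central, reacting and flanking positions, singly and doubly, because one change may be tolerated where two are not.

Second, every duplex gets both agents. The producing culture will supply the natural compound, with an isogenic nonproducer as its control. I will match pH as closely as I can.

Third, I will find each agent's best substrate and choose an exposure that does not saturate it. From denaturing gels, I will take crosslinked signal over crosslinked plus uncrosslinked signal. The effective doses differ, so I will rank within each agent.

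Fourth, I will depurinate with heat, cleave with piperidine and identify the fragments by mass spectrometry. Samples with no crosslink band go in too, since they may carry adducts on one strand.

Fifth, I will compare the intact crosslinked duplex's added mass with the proposed structure, remembering that isomers weigh the same.

I will sign only if the rankings and reacting bases match, including where the natural compound fails. I should not presume a reversal, though. The evidence for it is narrow, and pH or cyclized forms of an analog could contribute. If this linker does not contact DNA, I have much less reason to expect one.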